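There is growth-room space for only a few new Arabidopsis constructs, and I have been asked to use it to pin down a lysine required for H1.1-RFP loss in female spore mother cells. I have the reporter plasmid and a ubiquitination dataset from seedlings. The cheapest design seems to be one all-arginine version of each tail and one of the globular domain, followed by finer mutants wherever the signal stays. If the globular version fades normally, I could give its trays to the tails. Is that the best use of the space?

The weak point is giving away those trays. In these cells, H1.1-RFP with a large block of folded-domain substitutions is depleted like wild type, even though one of those substitutions alone makes it persist. My cheap design would send me away from a domain that holds a required lysine. The extra changes might destabilize the protein, but I do not need to know the cause to avoid the problem. Any negative block stays unresolved, and my space is better spent on smaller mutants.

First, I will rank the lysines using the seedling dataset. It comes from a different tissue, but it is good enough for choosing candidates. Well-supported globular sites stay on the list whatever a block does.

Second, I will change about six of the best to arginine in one construct. That keeps their positive charge while preventing ubiquitin attachment. The set can mix globular and tail sites, since a few tail substitutions leave the stabilizing mutation's effect intact.

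Third, I will grow several independent lines beside the wild-type reporter and image ovules at the stage when the wild-type signal is gone. Someone else will code the files so that I score blind. I will sequence any unexpected negatives, and if the set really is depleted, I will try other sites singly or in small combinations.

Fourth, I will split a persisting set into two constructs, one with only the suspected lysine changed and one with all the others changed. Persistence of the first and normal loss of the second would place the requirement on that residue. I will describe it as needed for normal removal, since imaging does not show where ubiquitin attaches.

Fifth, because this is a histone, I will compare the persistent mutant's localization and recovery after photobleaching with wild type to see whether it binds chromatin more tightly.

The first trays go to wild type and the six-site mutant, and I am reserving the rest for the two split constructs.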